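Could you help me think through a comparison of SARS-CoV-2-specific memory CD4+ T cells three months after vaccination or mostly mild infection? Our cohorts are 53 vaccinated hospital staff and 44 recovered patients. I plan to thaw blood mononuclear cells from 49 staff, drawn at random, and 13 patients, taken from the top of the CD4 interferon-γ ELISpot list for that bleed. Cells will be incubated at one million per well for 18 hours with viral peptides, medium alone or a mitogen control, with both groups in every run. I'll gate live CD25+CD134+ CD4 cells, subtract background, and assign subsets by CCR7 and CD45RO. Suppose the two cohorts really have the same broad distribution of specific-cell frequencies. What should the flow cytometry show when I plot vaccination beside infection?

Let's draw two identical distributions, one per cohort, and mark who reaches the cytometer. We take 49 of 53 staff at random, so their curve is reproduced well. We take 13 of 44 patients from the top of the ELISpot list, so we keep roughly their strongest 30 percent.

Does that selection carry over to a different assay? ELISpot counts interferon-γ secretors, while CD25 and CD134 also pick up cells that make none, so the rankings won't match exactly. But both measure specific CD4 cells from the same bleed, and we would need almost no correlation for the bias to vanish. On a roughly normal log scale, the top 30 percent average about 1.2 standard deviations above the mean. With a plausible correlation of 0.5 to 0.7, we keep roughly 0.6 to 0.8 of a standard deviation in the flow data. Shared runs and background subtraction won't remove that.

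The selection could also tilt our subsets toward CCR7-negative effector memory cells, which readily make interferon-γ, although that effect is less certain.

So we should expect the infection group to sit higher, with few low responders and some overlap with the broad vaccinated group, even though the cohorts are the same. To compare them, we should draw patients at random or run all 44. If only these 13 are available, we can set them beside the top 30 percent of staff on the same ELISpot, about 16 people, and describe it as a comparison of high responders.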